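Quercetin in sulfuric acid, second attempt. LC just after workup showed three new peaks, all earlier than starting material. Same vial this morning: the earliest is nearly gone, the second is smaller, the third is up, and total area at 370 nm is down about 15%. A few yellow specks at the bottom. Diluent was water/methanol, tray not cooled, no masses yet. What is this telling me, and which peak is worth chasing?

My best bet is that the first two peaks are more highly substituted products hydrolysing to the third in residual acid on the warm tray. They may be ring sulfonic acids, since sulfonation is reversible and some hydroxyl-rich arenes shed their extra groups within hours at room temperature, leaving one stable monosulfonic acid. Sulfate esters would behave similarly. Losing every group gives poorly soluble quercetin, which would explain the specks and lost area, and oxidation may contribute.

Chase the third peak if you want a stable sulfonic acid, but identify it first, since it could be a monosulfate that is accumulating temporarily. If you want the more highly substituted products, chase the first and work quickly.

Run negative mode LC-MS on fresh and aged samples. Expect m/z 301 for quercetin, 381 for mono and 461 or 230 for di. Sulfates and sulfonic acids have identical masses, but sulfates lose 80 much more readily. Proton NMR settles it, because a sulfate retains all five ring protons. Also spin down the specks, dissolve them in DMSO and inject against quercetin. The 15% is only approximate as a material loss, since substitution changes absorbance at 370 nm.

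If the third is the monosulfonic acid, try letting some unneutralised, extracted crude converge on it by stirring in acetonitrile/hexane at room temperature. Quercetin may not converge cleanly, so sample both layers and any solid at one and three hours with an internal standard. Purify once the earlier peaks have gone, or sooner if quercetin grows.

To preserve the early peaks next time, quench cold, neutralise promptly to pH 5 to 6, and dilute in ammonium acetate buffer with methanol. Avoid alkali, which speeds oxidation. Inject immediately or hold at 4 °C, and freeze spare aliquots for the masses.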